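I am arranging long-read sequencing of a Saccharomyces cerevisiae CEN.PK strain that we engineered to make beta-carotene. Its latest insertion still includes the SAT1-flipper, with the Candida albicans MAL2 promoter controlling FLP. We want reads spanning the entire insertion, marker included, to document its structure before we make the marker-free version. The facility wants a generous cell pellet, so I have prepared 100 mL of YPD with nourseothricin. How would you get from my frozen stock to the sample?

I would collect that pellet from several selective plates. S. cerevisiae with this flipper in place grows inefficiently in nourseothricin broth, yet it can be propagated on nourseothricin agar. A large drug-free culture is a poor substitute, because the promoter is not reliably off in glucose and your reads could include many copies of the locus after excision.

The broth problem has been described only qualitatively, in W303. You can check CEN.PK with a small tube alongside your plates, but do not make the sequencing date depend on it.

1. Revive the stock on YPD agar containing 10 or 75 µg/mL nourseothricin, with the marker-free parent next to it. Use a concentration that prevents parental growth and leaves your strain vigorous. Do not default to the 100 µg/mL used with natMX.
2. Wait for colonies at 28–30 °C, typically two to three days.
3. Make patches roughly 2 cm square from one colony on fresh selective plates. One to two days should be enough. Scale up by making more patches until you can meet the facility's requirement.
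4. Scrape the growth into water and spin it down for extraction. Save some of the same growth in 15% glycerol at −80 °C.
5. Before submitting, confirm both cassette junctions by PCR. Also amplify with primers on either side of the cassette, since a short excision band exposes a mixture that junction tests would miss.
6. Spread equal volumes of diluted cells on selective and plain YPD. The first colony count divided by the second estimates the share still carrying the marker.

If the facility insists on liquid-grown cells, give the scraped material only a short period in YPD without drug, and be prepared for reads of both forms.

For the final strain, use an overnight drug-free YP-maltose culture at 28 °C, followed by three days on YP-maltose agar. Test colonies on YPD with and without 10 µg/mL nourseothricin, and verify the sensitive ones by PCR.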